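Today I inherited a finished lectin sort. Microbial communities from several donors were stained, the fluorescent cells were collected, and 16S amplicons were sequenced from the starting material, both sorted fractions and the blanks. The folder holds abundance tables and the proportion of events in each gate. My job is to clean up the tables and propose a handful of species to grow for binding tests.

A positive fraction is made by pulling stained cells out of a much larger crowd, so it can contain binders too rare to register in the starting material. If my clean-up removes everything missing from the input, I lose them unseen.

I will therefore score only taxa well measured in the inputs, multiplying the proportion of positive events by the ratio of positive-fraction abundance to input abundance. Separately, I will list taxa that are undetected in the inputs yet keep appearing in positive fractions across donors. They get no score, as I have no denominator. Similar levels in blanks or in negative fractions of matched cell number will count against them. Looking like skin or water flora will not, since even a stray cell may be sorted because it binds.

Candidates from both lists go into pure culture, where I will require staining that a competing sugar blocks, and that 10 mM EGTA also blocks if the lectin needs calcium. Whether a confirmed binder actually lives in the donors needs separate evidence.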